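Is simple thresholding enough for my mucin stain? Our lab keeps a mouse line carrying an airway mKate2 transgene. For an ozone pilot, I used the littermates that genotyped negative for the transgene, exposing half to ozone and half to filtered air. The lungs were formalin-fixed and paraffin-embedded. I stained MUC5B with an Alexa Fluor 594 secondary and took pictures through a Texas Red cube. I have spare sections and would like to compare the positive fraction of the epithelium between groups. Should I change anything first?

You can keep your stain and threshold it in the ordinary way.

The thing to ask with that colony is whether the tissue on the slide expresses mKate2. The protein can stay fluorescent through formalin, wax and dewaxing, and a Texas Red cube collects it together with Alexa Fluor 594. In an expressing animal, you would expect reporter cells to add to the apparent mucin area, and you would move the stain to another channel. Your mice did not inherit the transgene, so they have no mKate2 to contribute. There is no reason to restain or to mask any cells.

Here is how I would do the measurement.

1. Take a spare section from each exposure group through the same staining procedure with the primary antibody omitted. This shows autofluorescence and nonspecific secondary binding. Include both groups, because ozone injury may change the background.
2. Photograph controls and stained slides with the same illumination, exposure and gain, avoiding saturation. Your existing pictures are usable if they meet those conditions.
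3. Check that the staining makes anatomical sense. MUC5B should lie mainly in secretory cells and in any retained mucus.
4. With group labels hidden, outline the epithelium in airways of comparable size and position. Leave out the lumen, folds and red blood cells by the same rule throughout.
5. Choose one threshold that leaves almost no positive epithelial area in the controls, and apply it to every image.
6. Calculate the percentage as 100 × positive epithelial area ÷ total epithelial area. Combine fields into one value per mouse, and compare the groups using those values.

Provided the routine staining controls look clean, you can read the result as MUC5B-positive area, just as you intended.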